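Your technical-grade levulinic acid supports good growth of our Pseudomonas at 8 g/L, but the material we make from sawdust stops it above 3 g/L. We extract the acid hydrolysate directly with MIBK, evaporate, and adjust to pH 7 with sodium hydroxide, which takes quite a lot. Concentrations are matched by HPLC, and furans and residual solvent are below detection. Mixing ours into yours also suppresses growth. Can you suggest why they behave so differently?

The likeliest cause is formic and acetic acid coming through with your product. Formic acid forms roughly mole for mole with levulinic acid, wood releases acetic acid, and MIBK extracts some of both. Whatever survives evaporation becomes sodium salts in your medium, so feeds matched by HPLC can differ widely in both acids and sodium. Your mixing result fits an inhibitor, and extra acids would explain the high base demand.

A close second is lignin-derived phenolics and soluble humins, which MIBK extracts well, especially if your stock is brown. Third is mineral acid carried over in droplets, which becomes sodium sulfate or chloride.

Start with your NaOH records. Pure levulinic acid needs one mole per mole, about 0.34 g NaOH per gram, so anything well above that is other acid. Measure formate, acetate, sulfate and chloride by ion chromatography, or the first two on an organic acid HPLC column. Then add them to our material at the levels your failing cultures receive, with the organic and mineral salts in separate flasks at pH 7. If neither reproduces the inhibition, suspect phenolics. Check the final pH too, as consuming these organic salts makes cultures alkaline.

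For the next batch, let the MIBK layer separate fully and wash it with about a twentieth of its volume of water to remove mineral acid, keeping the wash small because it also takes product. After evaporating, add water and strip again under vacuum at 60 to 70 °C, two or three times. Do this before neutralizing, because sodium formate and acetate aren't volatile. Titrate a sample to pH 7, and purify further if it still takes well over one sodium per levulinate. For phenolics, dilute the residue in water, remove any tar, stir with 1 to 2% (w/v) activated carbon for an hour and filter. Recheck the concentration afterward, since carbon adsorbs some levulinic acid.

If inhibition persists, vacuum distillation of the levulinic acid, once free of mineral acid, separates it from both the light acids and the heavy residue. You may still be able to use your existing stock by feeding 2 g/L at a time to a heavier inoculum, though sodium will still accumulate.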